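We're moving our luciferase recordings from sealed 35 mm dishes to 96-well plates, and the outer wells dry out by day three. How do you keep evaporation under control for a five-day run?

Seal the plate with an optically clear, non-breathable adhesive film, such as qPCR film, and treat it like your sealed dishes. Ordinary lids and breathable membranes lose too much water in a dry reader. Dry the rim first, then press the film down with a roller or paddle, especially around the edges and corners, where leaks usually start.

Use about 200 to 250 µL per well of your usual air-buffered recording medium, typically containing 10 mM HEPES, low bicarbonate and 0.1 to 0.2 mM luciferin. Fill the outer 36 wells with sterile water or PBS, along with the spaces between wells if the plate allows, and put samples in the inner 60. Spread conditions across the plate so that position doesn't masquerade as a phenotype, since temperature gradients also affect the signal.

Seal with the plate and medium already warm. If your reader allows it, keep the top a degree or so warmer than the bottom to prevent condensation on the film.

Before committing cells, run a medium-only plate for five days, weighing it before and after and checking the corner volumes. Aim for less than about 5% loss. If it still dries, or you need all 96 wells, try a stronger adhesive or about 50 µL of cell-culture-grade mineral oil per well. Avoid oil with lipophilic drugs, which partition into it.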